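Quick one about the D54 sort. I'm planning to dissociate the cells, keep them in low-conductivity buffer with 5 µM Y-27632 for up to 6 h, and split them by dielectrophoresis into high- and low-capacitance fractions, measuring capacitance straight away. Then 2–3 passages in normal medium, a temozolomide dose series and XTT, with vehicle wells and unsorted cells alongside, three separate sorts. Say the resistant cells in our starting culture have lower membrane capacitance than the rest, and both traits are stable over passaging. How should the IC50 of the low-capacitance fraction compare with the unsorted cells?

I start with what the sorter responds to. Dielectrophoretic behaviour depends on cell size and membrane integrity as well as capacitance per unit area, so small or damaged cells could end up in the low fraction. Leaky cells would mostly disappear on replating, though, and size variation would blur the separation without being likely to reverse it. Given that the resistant cells really have lower capacitance, I expect enrichment, and the immediate capacitance measurement will show whether the fractions separated.

Next I wonder whether hours in low-conductivity buffer with Y-27632 could produce resistance or erase the capacitance difference. ROCK inhibition can alter the cell surface, but it would have to nearly abolish the difference between subpopulations to defeat the sort, and I see no particular reason to expect that. Its signalling effects are reversible and should be gone after two or three passages. If the unsorted cells get the same buffer hold, any selection by that step is shared too.

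Then there is XTT, which reports total reducing activity. Normalizing each fraction to its own vehicle wells removes baseline differences in metabolism, but a slower-growing fraction could look resistant because temozolomide needs replication to act. Without true enrichment, I would expect similar curves unless growth rates differed substantially, which would show during passaging. With stable resistance stipulated, the greater concern is sensitive cells outgrowing resistant ones, and a few passages would probably only narrow the gap.

So I expect the low-capacitance fraction to have a higher temozolomide IC50 than the unsorted cells, with the high-capacitance fraction at or below the unsorted value. The size of the shift depends on sort purity and how common resistant cells were initially. If they remain a minority after sorting, the IC50 will move only modestly, and the clearer sign will be greater survival at high doses.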